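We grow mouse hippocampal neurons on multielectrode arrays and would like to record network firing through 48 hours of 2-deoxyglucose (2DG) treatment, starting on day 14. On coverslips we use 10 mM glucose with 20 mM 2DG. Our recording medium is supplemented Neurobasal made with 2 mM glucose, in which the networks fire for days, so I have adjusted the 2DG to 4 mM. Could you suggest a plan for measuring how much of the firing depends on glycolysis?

A quick recording could attribute lost spikes to reduced glycolysis when some of the neurons have actually died. Your adjustment preserves the ratio, but 2/4 mM is likely to be more toxic than 10/20 mM. Firing well in 2 mM glucose does not show that the cells can manage on it once 2DG arrives.

The reason may be a minimum required flux, although that is unproven. Competition predicts v = Vmax × G / (Km + G + Km × D/Ki), with glucose G, 2DG D, and respective half-saturation constants Km and Ki. Because transporter Km is millimolar, cutting both sugars fivefold cuts flux too.

Establish survival before recording. Use sister cultures matching the arrays in density, medium volume, glial content and alternative fuels, since your coverslip experience may not transfer.

1. Check 10, 5 and 2 mM glucose without inhibitor for 48 hours, so that you can recognize damage from glucose shortage alone.
2. Most importantly, compare 10/20, 5/10 and 2/4 mM glucose/2DG over the same period. Give each a partner with the same glucose and mannitol substituted for 2DG.
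3. Stain with propidium iodide and Hoechst, and divide the first nuclear count by the second. Compare partners in several independent platings. Electrodes cannot distinguish quiet neurons from dead ones.
4. Carry a mixture without added death out to at least 72 hours. Expect this to be 10/20 mM. If cells are lost, supply more glucose instead of weakening both components.
5. Confirm that this very mixture lowers NADH/NAD+ at roughly two hours.

Then record with that mixture and its mannitol partner, adjusting your recording medium's glucose accordingly. Excitatory transmission can fall substantially while neurons remain viable. The concentration trend has only limited support, so let your own staining set the boundary.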